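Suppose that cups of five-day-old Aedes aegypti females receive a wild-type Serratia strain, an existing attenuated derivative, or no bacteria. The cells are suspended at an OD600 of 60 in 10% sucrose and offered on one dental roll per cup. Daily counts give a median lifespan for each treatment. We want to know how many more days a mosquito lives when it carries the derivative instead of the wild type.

Start with what the roll supplies: food, bacteria and all available water. An exposed mosquito must either drink more bacteria or go thirsty.

Let W(s) be median survival with strain s when clean water is available, and N(s) the median when it is not. Define the water effect as E(s) = W(s) − N(s). A single roll measures only N, so for derivative d and wild type w:

N(d) − N(w) = [W(d) − W(w)] − [E(d) − E(w)].

The observed gap equals the gap with water only if both water effects are equal. They need not be. Water may add a few days with a wild type and nearer two weeks with an attenuated strain, hiding a week or more of the difference. The control cannot supply either effect, because its sucrose already serves as clean water. Evidence for these sizes is limited, and the mechanism is untested, so each term must be measured locally.

1. To obtain W, give every treatment, including the control, a second roll holding sterile water. Place it beyond wicking distance and replace it daily. If only one condition is affordable, choose this one.
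2. To obtain N, keep matched cups from the same cohort without water.
3. To keep the offered dose comparable, renew all sugar rolls on one schedule and put no clean sugar beside the bacteria.
4. To check infection, plate about six guts per group from spare cups in both conditions on selective agar at 24 to 48 hours. At least four should be positive in exposed groups, and none in controls. Count again later for clearance.
5. Calculate E for each treatment, and test the strain-by-water interaction in a survival model accounting for cup and cohort.

Report W and N separately. A positive E with similar gut loads suggests water stress, while lower loads leave reduced exposure or clearance as possible explanations. Excess deaths that persist with water are unlikely to come from thirst alone.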